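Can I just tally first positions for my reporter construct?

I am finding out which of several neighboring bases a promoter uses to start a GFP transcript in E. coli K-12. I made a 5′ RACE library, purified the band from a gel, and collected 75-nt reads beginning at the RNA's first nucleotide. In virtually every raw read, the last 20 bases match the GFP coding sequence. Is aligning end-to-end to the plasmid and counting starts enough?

Yes. Extra recovery is needed when inserts are shorter than the reads, which can happen even after gel purification. Those reads finish in adapter and drop out of end-to-end alignment, taking their start positions with them. Yours finish in GFP, so the inserts span the whole read and there is essentially nothing to trim or rescue.

Align to the plasmid as planned, tally the 5′ base of each read on the reporter's strand, and divide each position's count by the total across the promoter to estimate its share of starts.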